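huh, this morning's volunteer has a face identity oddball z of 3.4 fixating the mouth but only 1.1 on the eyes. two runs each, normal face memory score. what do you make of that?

My best bet is measurement noise, perhaps on top of a real preference for lower fixation. Two runs per position is thin, and one z clearing threshold while the other misses doesn't show that they differ. People do vary in their best fixation position, and favouring the mouth is compatible with normal face memory.

I'd check these in order:

- Compare the runs individually, using baseline-subtracted amplitude summed over the same oddball harmonics and occipitotemporal channels. Similar amplitudes with noisier neighbouring bins would explain the lower z, as would one bad run.
- Look at the raw data and base response, especially if the eye runs came last. Blinks, drift or a weak base response suggest fatigue or poor contact, so offer a break and fix the electrodes before repeating.
- Check face height. At about 5° or less, the identity response weakens enough that people often miss threshold at some positions, even with a clear base response. If yours are that small, retest at 7 to 8°.
- Check where the face sat on screen. If you moved it to change fixation, the scalp distribution may have shifted, so inspect both hemispheres beyond your usual channels.

If you can get them back, collect at least four to six runs per position, interleaved and ideally with eye tracking. Add a short free-viewing recognition task to see where their first saccades land. A repeatable mouth advantage in someone who naturally looks low would be interesting. Otherwise, keep them in the dataset unless they fail your usual quality criteria.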